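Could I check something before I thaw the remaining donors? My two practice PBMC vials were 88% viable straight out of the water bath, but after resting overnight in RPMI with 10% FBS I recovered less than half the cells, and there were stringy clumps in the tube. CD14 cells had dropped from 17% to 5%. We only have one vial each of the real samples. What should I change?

Drop the overnight rest if your assay allows it, and add DNase to the thaw. The strings are almost certainly DNA from dying cells, which traps live ones. Monocytes also stick to plastic and survive resting poorly, which would explain the CD14 drop. Viability straight after thawing misses cells already committed to dying, so some overnight loss is normal.

For the next vial, I'd do this:

- Thaw at 37°C until a sliver of ice remains, then add 10 mL of warm complete medium, dropwise at first, containing Benzonase at 25 to 50 U/mL or DNase I at 0.1 mg/mL. Leave out EDTA, which inhibits both.
- Spin at 300 to 400 g for 10 minutes at room temperature, flick the pellet loose and wash again.
- If strings appear, give them 10 to 15 minutes in DNase before filtering through 40 µm, or you'll discard the trapped cells.
- For phenotyping or single-cell sequencing, proceed straight away and keep the cells cold. Wash twice more before sequencing to remove the nuclease.

If you need a rest for a stimulation assay, try 1 to 2 hours for monocyte readouts. Overnight is mainly useful for T cell assays. Use about 2 million cells per mL in loosely capped polypropylene tubes or ultra-low attachment plates, and harvest with 10 minutes in cold PBS containing 2 mM EDTA.

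Before touching the real donors, split one more practice vial into no rest, 2 hours and overnight. Compare absolute live CD14 counts, since percentages hide losses, and rinse the emptied vessels with cold EDTA. Monocytes in the rinse point to adhesion, while high Annexin V staining points to death, in which case shorten the rest and try another FBS lot. Include HLA-DR and CD33, because CD14 itself can fall in culture.

Once you're recovering roughly 70% or more of the thawed live cells with monocytes near 17%, go ahead, starting with just two donors.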